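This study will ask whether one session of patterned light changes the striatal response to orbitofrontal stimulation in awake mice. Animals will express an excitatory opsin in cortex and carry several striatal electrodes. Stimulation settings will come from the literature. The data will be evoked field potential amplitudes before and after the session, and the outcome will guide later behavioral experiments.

The primary analysis will compare stimulated mice with time-matched controls receiving only test pulses. Success in slices is insufficient grounds to proceed. In this pathway in awake mice, 15 minutes at 5 Hz or 400 theta-burst pulses in 50 Hz bursts leaves responses near control levels. Small effects remain possible, and the cause is unknown.

Our default for depression will be 60 Hz, which lowers the response strongly. Its advantage may lie in its pattern or its much larger pulse count.

1. We will drive cortical Chronos with 15 ms test pulses at 0.2 Hz, setting power within 8–30 mW for reliable responses.
2. We will record a 30-minute baseline.
3. We will deliver two five-minute 60 Hz blocks, 14 minutes apart. The second adds no depth, but persistence beyond 14 minutes without it is unestablished.
4. We will record test responses for 30 more minutes.
5. We will average electrodes within each animal and calculate its change from baseline.
6. We will estimate the difference from controls, with a confidence interval across animals.

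Any alternative protocol will face the same test, with neither success nor failure presumed. Findings differ between laboratories. With terminal stimulation and other opsins, theta-burst using 100 Hz bursts potentiates thalamus-to-cingulate responses in awake mice, and 1 Hz reduces transmission in several pathways.

Conclusions will cover tens of minutes only. The comparison cannot distinguish synaptic depression from reduced cortical excitability or opsin responsiveness, so any synaptic claim will first require a check of evoked cortical spiking.

A wide interval will prompt more animals. If responses clearly match controls, we will confirm that they can change, trying 60 Hz for depression or cocaine (20 mg/kg, intraperitoneal) for enhancement, and then vary dose, pattern or site. If the predicted difference is clear and sustained, we will adopt the protocol.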